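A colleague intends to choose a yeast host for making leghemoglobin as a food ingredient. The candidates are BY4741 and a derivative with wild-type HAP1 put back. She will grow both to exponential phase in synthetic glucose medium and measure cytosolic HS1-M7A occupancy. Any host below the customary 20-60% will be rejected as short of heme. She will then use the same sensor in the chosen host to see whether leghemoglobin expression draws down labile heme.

The rejection rule should go. That range reflects BY4741's defective HAP1. With the gene working, M7A is often below 10%, though sometimes 40%. Yet the defective cells, with their fuller sensors, have about a quarter less total heme, so she could discard the host that contains more.

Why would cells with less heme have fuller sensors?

The sensors report only labile heme, and their higher occupancy results from losing Hap1's transcriptional activity. The intervening steps are unsettled. Reduced cytosolic catalase might let peroxide mobilize heme, but other protein or metabolic changes could be responsible.

She should assay total heme separately and calibrate M7A and HS1 in each host on two days. Occupancy is (R − R_empty)/(R_full − R_empty), using eGFP/mKATE2 ratios. Empty cells need 14-16 hours in 500 μM succinylacetone. Full cells need 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin for 30 minutes at 30 °C, then washing.

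For the drawdown, she should keep M7A if it clears both limits beyond replicate noise. If it is bottomed out and HS1 is well loaded, she should try HS1, committing only after it detects partial depletion by lower succinylacetone doses.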